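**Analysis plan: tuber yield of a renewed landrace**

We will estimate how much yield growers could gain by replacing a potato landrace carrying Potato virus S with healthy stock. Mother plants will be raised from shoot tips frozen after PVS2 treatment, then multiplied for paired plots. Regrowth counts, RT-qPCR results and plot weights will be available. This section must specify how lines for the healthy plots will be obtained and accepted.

Donor shoots will first spend four weeks on 100 mg/L ribavirin, before their tips receive 60 minutes of PVS2 and are frozen. Ordinary freezing alone leaves virus S in place, so we would otherwise be comparing two infected stocks. Extending exposure to 135 minutes is a poor substitute, losing at least 95% of tips for an occasional clean plant, on thin evidence.

We will budget for 10–30% regrowth, with most regenerants clean. Regardless of vigour, only lines negative at three months, and again after three months in the greenhouse, will supply the healthy plots.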